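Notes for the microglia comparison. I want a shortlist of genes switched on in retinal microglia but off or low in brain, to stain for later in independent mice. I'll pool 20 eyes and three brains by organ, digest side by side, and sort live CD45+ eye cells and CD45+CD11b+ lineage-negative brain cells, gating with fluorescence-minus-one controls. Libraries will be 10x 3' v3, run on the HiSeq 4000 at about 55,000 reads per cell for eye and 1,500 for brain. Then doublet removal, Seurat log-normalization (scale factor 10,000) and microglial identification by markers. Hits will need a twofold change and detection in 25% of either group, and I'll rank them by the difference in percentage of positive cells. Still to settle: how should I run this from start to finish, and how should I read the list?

A gene counts as detected only if one of its transcripts gets sequenced. At 1,500 reads, a brain cell will show roughly a few hundred genes, against a few thousand at 55,000. Log-normalization cannot restore those zeros, so this 37-fold gap will fill my ranking with equally expressed genes that look retina-specific.

I'll keep the preparation but sequence the brain library to matching depth. After removing doublets and identifying microglia, I'll match UMI depth, normalize, filter and rank. Failing that, I'll downsample the eye reads and compare only abundant genes. With one pool per organ, depth-matched hits are candidates for staining in both tissues. The unmatched list shouldn't guide antibody purchases.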